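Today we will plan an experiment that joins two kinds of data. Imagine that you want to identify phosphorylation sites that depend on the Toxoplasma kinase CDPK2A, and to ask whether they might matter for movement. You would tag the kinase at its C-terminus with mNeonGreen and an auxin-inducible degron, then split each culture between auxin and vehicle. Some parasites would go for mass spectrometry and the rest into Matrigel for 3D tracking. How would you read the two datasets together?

A hasty analysis could declare every changing site irrelevant to gliding. You would see the kinase disappear, see no change in movement, and conclude that the parasite glides perfectly well without those phosphates.

But ask how well your control glides. In at least one line tagged this way, fewer parasites move than in the untagged parent before any auxin is added, and auxin makes it no worse. Depletion works, and induced egress, plaque formation and competitive growth all respond, so those checks would give you false confidence in the tracking. With the degron and an HA epitope, gliding starts at the parental level and auxin removes about half of the moving fraction.

So your first step is to choose HA. You sacrifice live imaging and single-cell fluorescence checks of depletion, and this project needs neither. The small tag still has a price, since untreated HA parasites form smaller plaques and compete poorly with wild type.

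Second, verify depletion in your own line by blotting for the epitope. Three hours in 500 µM IAA is a reasonable place to begin.

Third, track four groups: parent with vehicle, parent with auxin, tagged line with vehicle and tagged line with auxin. Use the exact Matrigel assay you intend to report, with at least three biological replicates. Count what fraction of parasites move, because their speed will not show this defect.

Fourth, judge the line. Keep it if its untreated gliding matches the parent's, or if auxin affects it more than the parent, noting that a low baseline may shrink the apparent effect. If it starts low and has no such response, call the result inconclusive. Rebuild a fluorescent line with a short epitope, or turn to an independent perturbation if it has one already.

For our project, then, we build the HA line and book the mass spectrometer after it passes the gliding comparison.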